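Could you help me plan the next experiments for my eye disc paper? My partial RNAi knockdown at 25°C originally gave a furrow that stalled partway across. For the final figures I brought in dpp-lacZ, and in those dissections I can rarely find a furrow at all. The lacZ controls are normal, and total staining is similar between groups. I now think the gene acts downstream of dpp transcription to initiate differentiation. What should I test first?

Your phenotype changed when dpp-lacZ entered the cross. Resolve that before pursuing a mechanism. A reporter that healthy discs tolerate can tip a partial knockdown from poor progression into apparent initiation failure, and similar lacZ totals do not rule this out.

First, generate siblings at 25°C carrying the driver with neither addition, with the reporter, with the hairpin, or with both. Use morphology and Elav to record how many have a furrow, how large the eye field is, and what proportion has differentiated. A larger knockdown effect among reporter carriers identifies that chromosome as an enhancer. It will not tell you why. Interference with Dpp autoactivation by the added regulatory DNA is untested, and insertion or background effects could do the same.

Next, base the paper's phenotype on larvae without lacZ. If they make posterior medial photoreceptors, the furrow did initiate. Stain them for phospho-Mad to assess Dpp activity. Should that be normal, look at Wingless, putting any new reporter through the same comparison. Finish by verifying the reporter-free defect with another hairpin and a rescue construct.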